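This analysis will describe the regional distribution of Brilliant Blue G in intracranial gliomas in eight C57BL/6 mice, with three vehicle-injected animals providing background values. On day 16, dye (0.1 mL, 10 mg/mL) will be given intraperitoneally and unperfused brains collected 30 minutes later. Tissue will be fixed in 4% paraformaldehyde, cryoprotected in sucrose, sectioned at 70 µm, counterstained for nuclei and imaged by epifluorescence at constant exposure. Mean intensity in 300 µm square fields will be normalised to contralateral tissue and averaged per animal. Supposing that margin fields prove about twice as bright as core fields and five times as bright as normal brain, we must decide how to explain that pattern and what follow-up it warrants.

Epifluorescence collects out-of-focus light throughout a 70 µm section, so blur could displace signal. However, it spreads light over roughly tens of micrometres, against fields 300 µm wide. It would soften the boundary, but could not make a uniformly labelled tumour twice as bright at its edge. Cellular localisation is limited, while the regional comparison holds.

Unperfused vessels also contain dye. Blood occupies only a few percent of brain volume, but tumour vessels are often enlarged, so this could contribute to the margin signal. Explaining all of it would require about five times the normal blood volume, making leakage a likely additional source.

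The likeliest explanation is a real regional difference in delivery. Largely albumin-bound dye escapes from the well-perfused, leaky vessels at the margin, reaches the poorly perfused, higher-pressure or necrotic core less readily within 30 minutes, and is mostly excluded from normal brain by the blood–brain barrier. No special affinity for invading cells is needed.

Follow-up should compare perfused brains, co-inject labelled albumin, and map vessels and necrosis on adjacent sections. Later collection times would show whether the core fills in, and confocal imaging with a tumour marker would establish whether any dye is cell-associated.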